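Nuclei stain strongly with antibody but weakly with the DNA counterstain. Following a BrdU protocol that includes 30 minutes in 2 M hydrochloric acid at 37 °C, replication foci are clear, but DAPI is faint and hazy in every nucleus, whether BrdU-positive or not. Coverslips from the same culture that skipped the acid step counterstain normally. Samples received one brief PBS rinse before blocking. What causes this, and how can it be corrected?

The acid step is the cause. HCl denatures DNA so that the antibody can reach BrdU, but DAPI fluoresces brightly only when bound in the minor groove of double-stranded DNA. Warm acid also depurinates DNA. Both effects occur in every nucleus regardless of BrdU incorporation, and a single brief rinse may leave residual acid that makes matters worse.

First, neutralize properly. Remove the HCl, incubate in 0.1 M sodium borate, pH 8.5, for ten minutes at room temperature, then wash three times for five minutes in PBS before blocking. After the secondary antibody, stain with 1 µg/mL DAPI for 10 to 15 minutes.

Neutralization cannot undo DNA damage, so you will probably need milder denaturation too. In one run, compare your current treatment with 2 M HCl for 10, 20 and 30 minutes at room temperature, neutralizing all of them and including a no-acid coverslip. If borate alone restores DAPI, carryover was responsible. Otherwise, choose the mildest condition that still gives clear foci. Existing coverslips are worth washing and restaining, although recovery may be partial.

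If no condition gives both signals, replace the acid with DNase I, titrated in a magnesium-containing buffer for about 30 minutes at 37 °C. Overdigestion also weakens the counterstain. For new experiments, EdU is the cleanest alternative because click detection requires no denaturation, and 10 µM for 15 to 30 minutes usually shows replication foci well.

Switching to Hoechst is unlikely to help, since it also needs the minor groove. Propidium iodide with RNase treatment often holds up better, and a lamin antibody that tolerates acid can provide outlines for segmentation. Avoid using the weakened DAPI signal to estimate DNA content.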